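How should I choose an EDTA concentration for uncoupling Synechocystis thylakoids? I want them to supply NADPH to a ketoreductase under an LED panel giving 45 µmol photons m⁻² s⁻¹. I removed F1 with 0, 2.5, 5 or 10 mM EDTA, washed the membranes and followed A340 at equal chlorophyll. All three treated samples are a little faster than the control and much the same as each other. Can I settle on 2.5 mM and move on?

The natural choice is the lowest dose on the plateau, but that plateau is misleading. EDTA removes phycobilisomes along with F1, and under your dim panel the lost light capture cancels much of the benefit of uncoupling. Matching chlorophyll cannot correct this, because these antennae contain none. Expect about a third more NADPH from stripping alone, but roughly double the control rate once you put the antennae back.

Strip with 10 mM EDTA, then wash twice in buffer containing 10 mM MgCl₂ instead. Per milliliter, mix membranes holding 5 µg chlorophyll with purified phycobilisomes holding about 18 µg phycocyanin and 9 µg allophycocyanin. Leave them for 20 minutes in darkness at room temperature, then pellet and resuspend. Do this to your unstripped control too, and raise the antenna dose until the rate stops climbing.

Your target is the rate of reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP. It is not established whether 2.5 mM EDTA would suffice, so accept it only if it approaches that target after reconstitution.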